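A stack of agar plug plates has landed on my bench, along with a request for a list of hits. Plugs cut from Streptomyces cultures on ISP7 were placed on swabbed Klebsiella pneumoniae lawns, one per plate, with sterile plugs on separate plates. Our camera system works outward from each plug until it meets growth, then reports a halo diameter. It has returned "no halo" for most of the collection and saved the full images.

The software stops at the first growth it finds. A collar of bacteria around the plug would therefore hide a clear ring farther out. Indicators can behave that way along streaks beside Streptomyces, and a plug also releases compounds by diffusion. I don't know how often it happens with plugs, but the images let me check.

First I'll confirm that the sterile-plug lawns are uniform and on matching agar of the same age. Patchy lawns mean starting over with 0.5 McFarland inoculum, evenly swabbed.

Next I'll inspect each test lawn from plug to rim, marking normal, sparse and empty bands. Sparse has to mean thinner than the spread among controls. A band's width is its outer distance minus its inner distance from the plug's edge, and I'll sum empty and sparse widths separately.

Any isolate with a detached ring stays on my list for a fresh lawn, with a note on whether its collar is continuous or separate colonies. A real ring should return at a similar radius. "No halo" becomes a negative only when the whole lawn matches the controls.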